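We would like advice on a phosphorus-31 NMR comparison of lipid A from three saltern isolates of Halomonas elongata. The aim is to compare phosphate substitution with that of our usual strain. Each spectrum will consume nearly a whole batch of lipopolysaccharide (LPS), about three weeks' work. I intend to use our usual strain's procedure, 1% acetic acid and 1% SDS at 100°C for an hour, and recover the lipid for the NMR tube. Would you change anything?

Spend a few micrograms confirming cleavage before you risk a batch. Heat small portions beside your usual strain, then compare equal treated and untreated loads on silver-stained SDS-PAGE. Successful hydrolysis removes the ladder or, for rough LPS, the intact band.

Your procedure fails on one strain of Burkholderia pseudomallei despite working on several others. That could reflect an altered core or an aggregated preparation. Halomonas may prove more uniform, but uncleaved material would cost you weeks.

For any resistant isolate, use 2% acetic acid and 2% SDS, moving to 4% of each if required. Hold each mixture at 100°C for about four hours and check hourly aliquots by gel.

Following escalation, compare spectra with an independent batch hydrolyzed in 1 M acetic acid at 100°C for 1.5 to 4 hours. Both routes might remove phosphate, so also examine your usual strain after standard and stronger treatment. Small-scale mass spectra will reveal losses of phosphate (80 Da), aminoarabinose (131 Da) or acyl chains.

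Then scale up each isolate under the mildest conditions that eliminate its intact LPS.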